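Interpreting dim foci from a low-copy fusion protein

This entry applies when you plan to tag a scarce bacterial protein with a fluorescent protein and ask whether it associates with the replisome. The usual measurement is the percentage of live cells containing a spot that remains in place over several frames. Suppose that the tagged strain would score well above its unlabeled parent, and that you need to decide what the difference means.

Do not assume that unbound molecules blur away. Growing E. coli that make unfused Venus from the recG or rep promoter display stationary-looking, fork-like foci in about 30% of cells, whereas the untagged rate is below 1%. The reason for the apparent immobility is still open. Laboratories differ in their results, and other species, tags and instruments may or may not share this background, so test your own system as follows.

1. Above all, construct a fluorophore-only strain for every target. Start from the fusion and take out the target's coding sequence, leaving transcription and translation under the same control. A borrowed figure will not serve, as Venus-RecO gives stable foci in only about a tenth of cells.

2. Compare the brightness of the control and the fusion. Correct any large mismatch, which could either mask binding or imitate it.

3. Set up fusion cells that are not replicating. For E. coli, use stationary-phase cells that have been washed and left in salts. Expect true replisome markers to fall from over half of cells to about a quarter.

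4. Acquire images of all samples in the same way, including the parent for autofluorescence.

5. Score at least three experiments blind, keeping stable and transient foci apart. Do not treat a midcell or quarter-cell position as evidence, because most random spots land there too.

6. Establish your detection limit by imaging replisome subunits of known copy number, such as HolA at one, DnaX at three and HolD at four.

7. Compare the growing fusion with the fluorophore-only and non-replicating samples, using variation between replicates as the margin it must clear.

If it clears both, infer fork binding. If it clears the fluorophore but stays high without replication, as Venus-PriA does, call fork binding unresolved. If it fails to clear the fluorophore, report no detectable binding at your calibrated limit.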